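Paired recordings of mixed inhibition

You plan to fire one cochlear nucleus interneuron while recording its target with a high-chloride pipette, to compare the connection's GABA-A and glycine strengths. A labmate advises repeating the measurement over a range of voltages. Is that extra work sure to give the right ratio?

Without it, one component can almost disappear, since light-evoked GABA-A currents in mouse cochlear nucleus can reverse 10–15 mV below glycine currents. Yes, it reveals unequal reversals when both responses are well resolved. Better ratio accuracy is unproven, and dendritic clamp errors remain.

1. Record current-voltage curves before and during strychnine, because subtraction estimates glycine.
2. Check both zero crossings in about five pairs, because labs' findings conflict.
3. Run blocker-free controls, because drift can mimic separation.
4. Unless the crossings clearly match, compare slopes at −60 mV to account for driving force.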